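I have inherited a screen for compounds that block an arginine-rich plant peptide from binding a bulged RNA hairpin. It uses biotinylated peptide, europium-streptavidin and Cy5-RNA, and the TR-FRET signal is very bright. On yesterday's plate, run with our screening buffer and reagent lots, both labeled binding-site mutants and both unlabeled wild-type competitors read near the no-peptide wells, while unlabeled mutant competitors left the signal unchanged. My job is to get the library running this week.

Is there any reason to rebuild this first? Brightness misleads when much of the signal does not depend on the binding site. That can happen with streptavidin detection of Tat-TAR, or with a longer RNA. In those cases mutants keep signaling and competitors barely register, so real inhibitors would be missed too.

Yesterday's plate settles the question. This signal needs the binding site on each partner, and only wild-type competitors displace it. The buffer and lots are the ones I will use. I will keep the streptavidin and the RNA and proceed normally.

1. I will calculate each well's ratio as emission at 665 nm divided by emission at 615 nm.
2. I will keep yesterday's concentrations, order of addition and incubation times, since those are the conditions known to work.
3. Every plate will carry uninhibited wells, wild-type competitor wells and no-peptide wells, all with the same solvent concentration as the compound wells.
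4. I will first run a full control plate through the dispenser and calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from the uninhibited and competitor groups. If it exceeds 0.5, I will start the library and track it on each plate.
5. I will score percent inhibition as 100 × (uninhibited mean − compound ratio)/(uninhibited mean − competitor mean).
6. I will inspect both raw channels for each hit, because colored or fluorescent compounds can distort a ratio, and then retest over a range of doses.
7. I will confirm the survivors by gel shift before testing them in cells, alongside a target-independent control and a viability measurement. I expect many to drop out. Anything far more potent in cells than in the binding assay may have another target.

No new tag or antibody is needed. I can book the dispenser for tomorrow.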